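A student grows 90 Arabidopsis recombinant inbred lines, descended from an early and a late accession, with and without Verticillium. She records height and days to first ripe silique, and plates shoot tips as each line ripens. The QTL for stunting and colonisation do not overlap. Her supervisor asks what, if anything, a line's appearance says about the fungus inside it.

**1. Do the separate QTL justify predicting zero correlation?**

No. Both traits can be associated with development time. Shoot invasion begins around flowering, and slow lines can be less colonised while also losing more of their height. She must work out this indirect path first.

**2. How should she make her prediction?**

She takes D as days to maturity in controls, since infection shifts timing, H as mean inoculated height divided by mean control height, and C as the percentage of tips yielding fungus. Development alone predicts r(H,C) = r(H,D) × r(C,D). If both correlations were around −0.55, she would expect about +0.3. The healthiest-looking lines would then tend, loosely, to be the most colonised. Evidence for this direction is narrow, so she must check both signs in her cross.

**3. How can she tell whether anything else connects the traits?**

She subtracts the product from the observed r(H,C), divides by √[(1 − r(H,D)²)(1 − r(C,D)²)], and bootstraps lines for an interval. A partial correlation near zero means development could explain the association, without proving causation.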